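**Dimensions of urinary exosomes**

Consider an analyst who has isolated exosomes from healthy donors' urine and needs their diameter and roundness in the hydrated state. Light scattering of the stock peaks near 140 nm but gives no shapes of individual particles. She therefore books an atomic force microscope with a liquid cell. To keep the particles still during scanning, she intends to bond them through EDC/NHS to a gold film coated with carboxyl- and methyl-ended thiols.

The support largely decides the answer. Avoiding a polycation sounds gentle, yet hydrophobic contact and direct amide bonds probably spread membranes more than poly-L-lysine/glutaraldehyde does. The proposed film can also give sparse coverage and diameters roughly half those on coated mica. Volume correction accounts for flattening, but not for rupture or selective capture.

She should therefore expose fresh mica to 0.01% poly-L-lysine, 0.2% glutaraldehyde and finally exosomes in amine-free buffer. Each incubation lasts 30 minutes and ends with PBS washing. Tapping-mode imaging under PBS follows within a day.

For about 100 rounded particles much taller than the tip radius r, she records height H and half-height width W. With tip half-angle θ, the diameter is D = W cos θ − 2r(1 − sin θ), and the suspension diameter is (D²H)^(1/3).

These surface rankings are provisional, so sizes need checking against electron microscopy or scattering, allowing for scattering's bias toward large particles. Even coated mica leaves H/D around 0.6–0.7, and roundness must be reported as that of immobilized exosomes.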